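Whatever the body clears away may be gone before a late measurement. I have been reading about gels seeded with bone precursor cells, mineralised in culture and implanted under mouse skin. Without a bone-inducing factor, mineral visible for three weeks can vanish after five, possibly because retained growth factors support it only briefly. A late scan can't distinguish something that never happened from something that is over.

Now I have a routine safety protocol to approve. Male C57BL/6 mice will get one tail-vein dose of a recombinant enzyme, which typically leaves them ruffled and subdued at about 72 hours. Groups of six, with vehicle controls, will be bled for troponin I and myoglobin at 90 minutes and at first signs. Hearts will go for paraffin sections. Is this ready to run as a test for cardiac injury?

Nearly three days go unobserved here. Troponin is my mineral, and the bleed at first signs is my late scan. The 90-minute bleed may simply precede the injury. Markers can climb while mice look fine and be back to normal when they sicken, probably because release tails off. Unlike the implant, though, the heart can keep the thing I am looking for, so I could report no injury in animals that still have it.

I will send the protocol back with bleeds at about 24 and 48 hours, plus 6–8 hours if numbers allow, each with its own controls. Troponin falls after 36 hours in some hands and remains high at 48 in others, so I must check our pattern. Paraffin sections can look normal despite high markers, and won't rescue a mistimed bleed. To look for lasting damage, I will have some heart tissue fixed in glutaraldehyde for electron microscopy.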